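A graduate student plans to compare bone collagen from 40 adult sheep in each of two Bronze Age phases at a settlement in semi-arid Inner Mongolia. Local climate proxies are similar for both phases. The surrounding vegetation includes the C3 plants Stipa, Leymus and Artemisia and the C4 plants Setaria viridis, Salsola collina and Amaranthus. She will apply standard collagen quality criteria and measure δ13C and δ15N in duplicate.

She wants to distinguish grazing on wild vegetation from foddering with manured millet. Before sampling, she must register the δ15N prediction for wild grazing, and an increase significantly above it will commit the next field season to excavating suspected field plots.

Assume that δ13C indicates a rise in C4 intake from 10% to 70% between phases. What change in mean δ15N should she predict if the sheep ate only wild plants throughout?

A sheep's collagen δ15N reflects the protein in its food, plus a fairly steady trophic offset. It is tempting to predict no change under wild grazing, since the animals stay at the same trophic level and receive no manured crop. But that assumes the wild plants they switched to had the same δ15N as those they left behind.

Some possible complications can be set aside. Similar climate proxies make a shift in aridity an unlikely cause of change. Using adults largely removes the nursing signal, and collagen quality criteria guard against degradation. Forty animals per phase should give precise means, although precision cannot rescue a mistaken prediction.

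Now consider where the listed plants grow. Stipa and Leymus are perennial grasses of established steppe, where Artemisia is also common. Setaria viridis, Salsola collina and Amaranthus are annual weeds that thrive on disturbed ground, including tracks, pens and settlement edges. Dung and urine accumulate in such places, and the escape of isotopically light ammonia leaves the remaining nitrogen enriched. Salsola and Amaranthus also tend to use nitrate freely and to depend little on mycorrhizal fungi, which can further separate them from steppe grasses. Could the gap then persist even away from dung? Plants that take up and use nitrogen differently can differ in δ15N on the same soil, so grazing on open steppe would not guarantee an unchanged baseline. Findings on C3 and C4 plants vary between regions, which makes natural enrichment a risk to check here.

Mixing gives its likely scale. C4 intake rises by 0.6, so with similar protein contents, collagen should shift by 0.6 times the difference between wild C4 and C3 forage. Purely for illustration, a plant difference of 2 to 3‰ would add 1.2 to 1.8‰. With 40 sheep per phase, that could easily test as significant against zero and send her looking for fields that never existed.

She should allow for a rise under wholly wild grazing. Before registering, she should measure the listed plants growing together at unmanured local sites, then register 0.6 times their C4 minus C3 difference, with an interval covering variation among species and sites. Only enrichment clearly beyond that interval should trigger excavation.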